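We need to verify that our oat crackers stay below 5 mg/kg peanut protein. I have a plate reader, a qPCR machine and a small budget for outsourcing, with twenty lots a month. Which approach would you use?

I'd run a quantitative peanut sandwich ELISA in-house and spend the outsourcing budget on occasional confirmation. ELISA measures protein, which is what your limit specifies, and twenty lots a month is enough to justify the kits.

Choose a kit validated for baked foods, with a quantification limit of about 1 mg/kg peanut protein or lower. Check its reporting units, because peanut is roughly 25% protein, making your limit about 20 mg/kg as whole peanut.

Before relying on it, confirm that several peanut-free lots read blank, and test crackers baked with peanut flour in the dough to give 2.5, 5 and 10 mg/kg protein in the finished product. Make these away from production and test them on three days. Baking can reduce recovery considerably, which spiking finished crackers won't reveal. If recovery is below about 50%, try another kit.

For each lot, collect around ten packs across the run, including the first after changeover, and finely grind 500 g to 1 kg. Peanut contamination is patchy, so sampling often matters more than assay precision. Test the changeover packs separately to avoid diluting any carryover. Extract two portions, typically 1 g in 20 mL, and run duplicate wells with a full curve, a blank cracker and your 5 mg/kg control. A weekly batch of five lots fits on about half a plate.

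Set an action level that allows for recovery and uncertainty. Take the recovery from your 5 mg/kg crackers, since a much stronger reference may recover better and make trace results look too low. For example, at 60% recovery a true 5 mg/kg reads only 3, so you might hold lots reading above 2. Investigate any confirmed detection, and send borderline samples, plus a split sample each quarter, to an accredited laboratory using a different ELISA or a sufficiently sensitive LC-MS/MS method.

Keep qPCR for tracing sources or checking suspected cross-reactivity, since DNA doesn't convert reliably to protein. Outsourcing everything is better only if customers require accredited results or you can't keep grinding and testing free from peanut contamination.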